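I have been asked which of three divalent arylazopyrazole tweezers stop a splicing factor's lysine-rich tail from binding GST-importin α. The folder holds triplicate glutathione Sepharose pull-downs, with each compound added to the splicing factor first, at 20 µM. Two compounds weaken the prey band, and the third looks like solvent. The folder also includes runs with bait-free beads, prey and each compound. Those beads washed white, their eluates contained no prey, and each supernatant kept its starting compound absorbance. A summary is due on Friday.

A pull-down band reports competition only if the compound stays in solution and the prey reaches the beads through the bait. Photoswitch-linked tweezers can break both conditions by sticking to glutathione Sepharose, which makes a real inhibitor look inactive. If that were happening, I would expect lasting yellow colour or compound-dependent prey on empty beads. I would then preincubate a fluorescent tail peptide with each compound, titrate importin and compare apparent KD values by anisotropy.

Here, however, the bait-free beads were white and held no prey, and all three compounds remained in the supernatant. The resin is not interfering, so I can read these gels in the ordinary way.

I will quantify unsaturated prey bands, divide each by the bait band in its lane, and express that ratio relative to the solvent lane of the same experiment. I will plot all three replicates with their mean. Provided the reductions hold across replicates, Friday's summary will say that two compounds inhibit binding and the third shows no detectable effect at 20 µM.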